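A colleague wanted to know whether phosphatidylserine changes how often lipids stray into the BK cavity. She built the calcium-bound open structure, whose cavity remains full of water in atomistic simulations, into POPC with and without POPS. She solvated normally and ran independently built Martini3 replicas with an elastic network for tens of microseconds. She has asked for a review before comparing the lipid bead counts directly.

Her comparison can go ahead as planned. Ordinary solvation becomes misleading when a pore ought to lose its water but the coarse-grained model keeps it wet, possibly because the elastic network stops the lining from rearranging. That is a concern for calcium-free BK, where hydration can determine both lipid occupancy and its dependence on composition. Such work needs an additional condition with water excluded.

She is studying the calcium-bound open state, however, and its cavity stays hydrated atomistically. A wet pore is the correct one for her question. Emptying it would encourage lipid entry into a state she has no reason to model.

She should use the same counting region in both membranes, a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm. Within it she should tally water, headgroup beads, tail beads and distinct lipids, then report the difference between membranes with errors across replicas. Any occasional headgroup visits should be described as visits, since they do not establish block.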